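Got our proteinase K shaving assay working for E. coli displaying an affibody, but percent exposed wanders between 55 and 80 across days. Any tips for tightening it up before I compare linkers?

My best bet is that the spread comes from the blot and from incomplete quenching, with culture state next. To find out, split one culture into three independent digests and load each twice. Disagreement between duplicate lanes points to the blot, disagreement between digests points to handling, and tight results throughout point to the cultures.

For the blot, run 100, 50, 25 and 12.5% of the mock-treated sample on every gel and read the remaining band against that curve, since a saturated mock band underestimates exposure. Use fluorescent detection if you can, and normalise to a cytoplasmic protein such as GroEL.

Proteinase K stays active in SDS, so any survivor attacks the protected pool during lysis. Stop with 2 to 5 mM PMSF, freshly diluted from anhydrous stock, for 10 minutes on ice. Wash twice with PMSF present, then add preheated sample buffer and boil immediately. If the numbers still wander, try stopping with 10% TCA.

Keep the digest itself on its plateau. Start with cells at an OD600 of 1 in PBS with 5 mM magnesium chloride and 100 to 200 µg/mL enzyme from single-use aliquots, at 37 °C. Compare 15, 30 and 60 minutes once, then choose a time where the loss has levelled off.

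Leaky cells inflate the result, and leakiness can differ between constructs, so blot every sample for a soluble periplasmic protein such as SurA. OmpA can survive in leaky cells and is no substitute. If SurA drops by more than 10 to 15%, credit only fusion loss clearly beyond SurA's, and try weaker induction or digesting on ice for 60 minutes.

For the cultures, start from fresh colonies, induce at the same OD600, around 0.5, and fix the temperature and harvest time. Avoid overnight induction and frozen pellets.

Then run all the linkers side by side on at least three days, expressing each relative to your current construct so that daily shifts largely cancel. Linkers can differ in protease sensitivity, so confirm the ranking by flow cytometry with labelled target, which is also the better assay if the differences are under about ten percentage points.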